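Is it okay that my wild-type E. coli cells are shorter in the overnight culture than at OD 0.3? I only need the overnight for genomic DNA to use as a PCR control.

Yes, that's completely normal. E. coli cells are larger during fast growth and become short rods as nutrients run out, because they keep dividing for a while as growth slows.

An overnight culture is the standard starting material for genomic DNA. Pellet about 1 ml, use your usual prep, and add roughly 1 to 10 ng of DNA to a 25 µl PCR.

For a routine control, you can also skip the prep. Pellet 100 µl, resuspend in 100 µl of water, heat at 95 °C for ten minutes, spin, and use 1 µl of the supernatant. Purified DNA is better for long amplicons or a control you want to keep for months.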